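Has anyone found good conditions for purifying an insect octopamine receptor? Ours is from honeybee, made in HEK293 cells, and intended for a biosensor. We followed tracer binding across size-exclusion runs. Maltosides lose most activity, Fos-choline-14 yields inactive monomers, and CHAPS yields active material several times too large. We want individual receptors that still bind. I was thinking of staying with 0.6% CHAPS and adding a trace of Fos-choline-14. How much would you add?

Use enough to equal or outweigh the CHAPS, and reduce the CHAPS sharply. Your proposed blend would probably leave the receptor clustered.

Try solubilizing in 0.25% Fos-choline-14 with 0.1% CHAPS (w/v), followed by chromatography in 0.1% apiece. Fos-choline-14 takes care of micelle formation, allowing a submicellar dose of CHAPS to support binding.

This recipe comes from one melatonin receptor, and whether the ratio or the absolute CHAPS level matters more is unresolved. Check yours by titrating CHAPS at constant Fos-choline-14, then take the lowest level that gives a ligand-binding monomer peak.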